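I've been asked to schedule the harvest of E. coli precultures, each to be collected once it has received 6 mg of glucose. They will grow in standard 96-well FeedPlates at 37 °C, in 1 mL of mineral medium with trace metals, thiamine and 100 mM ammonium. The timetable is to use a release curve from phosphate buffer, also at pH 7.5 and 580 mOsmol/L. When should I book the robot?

The booking rests on a curve from a liquid the cells will never be in. Such a curve transfers only if none of the missing ingredients affects the source, and matching two physical properties doesn't establish that. My buffer lacks the medium's ammonium. It would have me harvesting within the first day, when the wells have received only about half their allowance.

Standard plates deliver measurable glucose at roughly half the rate once ammonium reaches about 20 mM, perhaps because ammonia reacts with the sugar in the matrix. Using typical values for this plate and medium, I get (6 − 0.9)/0.093, or about 55 hours. I'll pencil that in, then run cell-free wells of the actual medium through 72 hours, three per time point, weighed for evaporation. I'll fit both slope and intercept, and confirm the booking for the time when that line crosses 6 mg.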